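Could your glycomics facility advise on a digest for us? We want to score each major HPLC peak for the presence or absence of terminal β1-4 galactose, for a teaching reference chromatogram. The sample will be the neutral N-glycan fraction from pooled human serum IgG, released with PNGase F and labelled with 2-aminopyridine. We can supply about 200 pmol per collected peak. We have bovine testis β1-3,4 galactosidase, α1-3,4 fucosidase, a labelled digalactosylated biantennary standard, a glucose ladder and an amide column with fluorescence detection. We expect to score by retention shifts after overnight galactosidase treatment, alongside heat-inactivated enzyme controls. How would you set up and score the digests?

Your enzyme cuts both β1-3 and β1-4 galactose, so on an unknown sample a shift would leave the linkage open. On human serum IgG, though, the antennary galactose of the major glycans is β1-4 linked, which lets the source supply the specificity. Sialic acid could shield a galactose, but you have selected the neutral fraction. Fucose on an antenna could also block cleavage, but the fucose in these major peaks is α1-6 linked to the core, out of the way and not a substrate for your fucosidase. That enzyme can stay in the freezer.

Once collected, each glycan is sitting in acetonitrile-rich eluent, so dry it down and redissolve it in the enzyme's recommended buffer, usually around pH 4. Take about 20 pmol each for active and heat-inactivated enzyme, which is ample for fluorescence and leaves most in reserve. Incubate overnight at 37 °C in small, tightly capped tubes, with the digalactosylated standard treated as another pair. The reduced aminopyridine linkage tolerates these conditions well. Afterwards, heat to stop the reaction, spin out the protein and bring the supernatant to your starting solvent composition for injection.

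On the amide column, each lost galactose should move the peak earlier by roughly one glucose unit, read against the ladder. The standard should lose two and give a single product. That covers both weak enzyme, which would leave starting material or an intermediate, and contaminating hexosaminidase, which would trim further. A bisecting GlcNAc may slow digestion, but an overnight incubation at the recommended dose should cope. Collected peaks may contain overlapping structures, so a partial shift alongside a fully digested standard most likely means a mixture.

Go ahead with the single galactosidase digest. Score a peak as positive when it moves by one or two galactose steps relative to its inactive control, negative when it stays put, and mixed when only part moves. The teaching legend can read “terminal β1-4 galactose, assigned by galactosidase sensitivity and known IgG structures.”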